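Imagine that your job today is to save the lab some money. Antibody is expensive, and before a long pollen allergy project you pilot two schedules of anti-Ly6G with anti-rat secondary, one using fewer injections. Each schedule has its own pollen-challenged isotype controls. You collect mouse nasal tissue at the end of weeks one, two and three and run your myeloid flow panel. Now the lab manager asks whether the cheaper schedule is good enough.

You might compare total neutrophils and call a tie a win for the budget. But the nose holds two kinds, distinguished by Siglec-F. Suppose, just for the arithmetic, that they are equally abundant. Removing 65% of each gives you 65% overall. So does removing 95% of one and 35% of the other. Would you call those the same experiment?

This matters because, over weeks, these antibodies can suppress the Siglec-F+ kind more steadily than the Siglec-F− kind. We don't know why, and the few findings available don't all agree, so let your pilot tell you whether it happens here.

Take your live, extravascular CD11b+ cells and find the neutrophils by intracellular Ly6G, since treatment hides the surface epitope. Now draw two Siglec-F gates and count each. Work out the treated mean as a percentage of that week's control mean, and subtract it from 100. Two subsets, three weeks and two schedules give you twelve estimates, each needing a confidence interval. Choose the cheaper schedule only if every subset you need removed meets your threshold throughout.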